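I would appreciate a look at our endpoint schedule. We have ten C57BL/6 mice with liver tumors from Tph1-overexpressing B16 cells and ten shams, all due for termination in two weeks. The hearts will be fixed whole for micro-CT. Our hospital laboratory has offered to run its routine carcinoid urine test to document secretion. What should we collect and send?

The hospital's routine test will be 5-HIAA, which suits patients. In mice it can come back near sham levels even when the right valves have grown substantially. Ask for serotonin itself, which may rise severalfold. Blood is a poor fallback, since peripheral samples may show nothing and right ventricular puncture could spoil your scans.

This week, send pilot sham urine to establish the quantification limit and dilution, as you will be working with trace amounts. For the last 24 hours, give every mouse its own metabolic cage, and freeze the urine without delay.

Have the laboratory thaw it, centrifuge for ten minutes at 2,000 × g and 4°C, and adjust it to pH 2–3. Request unconjugated serotonin by C18 HPLC with electrochemical detection, using 50–5,000 nM standards, plus creatinine. Compare the groups on ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

This advice rests on one model, and results elsewhere are mixed. Keep 5-HIAA as a secondary measure, and check that your serotonin ratio follows right valve volumes while the left valves are spared.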